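Dear colleague,

Add copper to healthy fibroblasts and their staining for the pump ATP7A almost disappears. The protein has simply left the Golgi, where it was crowded enough to see. Variants that never collect there are easily misread as destroyed.

Likewise, an inactive cousin of cathepsin B can regain protein-cutting activity through mutation yet stay blank with a standard protease probe, possibly through altered binding. Both signals depend on more than the thing we want to know. Keep that in mind for your project.

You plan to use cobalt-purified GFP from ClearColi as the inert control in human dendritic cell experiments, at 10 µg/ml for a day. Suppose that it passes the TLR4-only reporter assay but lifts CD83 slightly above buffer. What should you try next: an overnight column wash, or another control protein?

Your assay, too, asks for more than stimulation. Engaging TLR4 is its version of Golgi crowding or probe binding, so you could blame GFP for contaminants it overlooks. These are probably lipoproteins. They can survive overnight washing and might accompany a replacement protein too.

Try polymyxin B resin instead, odd as that sounds without a TLR4 signal. It can remove much of the activity. Mix 200 µl per milligram for 8 hours at room temperature, then compare equal concentrations of treated and untreated GFP on THP-1 reporters given extra TLR4, MD2 and CD14. A good synthetic lipopeptide response alone doesn't qualify a reporter. If signal remains above buffer, use fresh resin or move to mammalian expression.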